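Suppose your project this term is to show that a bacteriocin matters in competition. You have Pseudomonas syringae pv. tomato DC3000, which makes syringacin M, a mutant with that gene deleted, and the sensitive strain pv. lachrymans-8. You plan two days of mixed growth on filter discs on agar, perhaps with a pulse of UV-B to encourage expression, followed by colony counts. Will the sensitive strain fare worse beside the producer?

Notice that these cells stay moist for the entire experiment. For this pair, that matters a great deal. Undried discs show no suppression, and UV-B can fail to bring it out. So can mitomycin C, even while transcript levels climb. Dry the co-culture and let it grow back, however, and the producer does suppress its neighbour.

So make two mixtures, target with producer and target with mutant, each 1:1 at OD600 0.01. Put 5 µL on 6 mm discs, on King's B topped with 0.5% agar containing 1 mM calcium chloride. Give them 16 hours at 28°C. Now take the discs off the agar and seal them in a chamber over saturated magnesium chloride, at 32.5% relative humidity, for 4 hours at room temperature. Keep some of each mixture undried. Move everything to fresh overlaid plates, grow until 48 hours after spotting, and count each strain selectively.

Drying is harsh, and you should expect about one producer cell in a hundred to survive. That is why you need the mutant. Make sure it bounces back as well as the producer does, then compare target counts between mixtures that received the same treatment. You are looking for reduced growth, so don't expect empty plates.

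Why should drying help? We know that it releases a tagged syringacin M expressed from a plasmid, probably from cells that are dying. The likely story, then, is that too little protein gets out in ordinary assays. But whether SOS-induced cells really hold on to it is unsettled. The treatment might also work mainly by concentrating the bacteriocin, or by leaving the target easier to harm, and your colony counts won't separate those possibilities.

Does that change your bench work? It doesn't, because treating the mixed culture covers all three. Dry both strains together, regrow them, and compare with the mutant mixture.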